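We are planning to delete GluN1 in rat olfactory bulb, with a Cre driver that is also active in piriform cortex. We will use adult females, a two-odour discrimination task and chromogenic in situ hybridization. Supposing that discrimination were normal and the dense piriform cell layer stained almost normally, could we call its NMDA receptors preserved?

You would be inferring full function from outcomes that may require only some of it. Spare capacity hides damage: yeast transport mutants can deliver proteins to peroxisomes normally because they have far more carrier than they need. Your remaining neurons might likewise supply enough colour and enough discrimination, making a partial knockout look spared.

In mouse CA1, roughly half the cells can lack NMDA currents despite reassuring staining and behaviour. For rat piriform cortex that is only a suspicion, so test it neuron by neuron. In magnesium-free solution, confirm synaptic events, add 20 µM NBQX, and check for slow events sensitive to 50 µM D-AP5. Essentially all floxed control cells should have them. Until you have counted, report possible substantial mosaic deletion.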